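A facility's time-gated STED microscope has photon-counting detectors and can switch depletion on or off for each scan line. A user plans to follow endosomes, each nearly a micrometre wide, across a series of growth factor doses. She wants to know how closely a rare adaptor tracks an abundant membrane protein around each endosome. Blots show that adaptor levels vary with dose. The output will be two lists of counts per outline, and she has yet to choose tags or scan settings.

Write each profile as a real pattern plus independent noise from labelling and photon detection. The noise adds variance without adding covariance. Pearson's r divides covariance by both standard deviations, so

observed r ≈ true r × √(q1 × q2),

where q is real variance divided by total variance in each channel.

Suppose a resolved spot contains n detected molecules on average, and the real pattern has relative standard deviation c. Real variance is c²n², while random sampling contributes about n. Ignoring further photon noise, q ≈ c²n/(c²n + 1). Thus q collapses when n is small.

Incomplete labelling and STED's tiny spot both reduce n, and gating cannot recover unlabelled molecules. The rare adaptor becomes dots that reveal its location but correlate poorly, and dose can change r through abundance alone. The adaptor needs more molecules per spot, while only the outline needs sharpness. The procedure follows from that.

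1. Give the membrane protein Halo, which generally labels more densely than SNAP, and image it by STED with silicon rhodamine.
2. Give the adaptor GFP and record it on interleaved confocal lines. Check registration.
3. Pilot the dose with the lowest expression, since GFP's advantage rests on observed signal quality and has not been measured as a bias. Confirm location by STED in separate adaptor-Halo cells. Use dual STED only if both profiles are well labelled and reproducible; repeat frames test photon noise alone.
4. Sample both channels along each STED contour and calculate r. Report its distribution with adaptor intensity and circularly shifted controls.
5. Compare mean adaptor intensity on exposed membrane and at contacts, where unresolved membranes can inflate r.
6. Match culture time and endosome size.

The price is a resolution of roughly 250 nm. Near-zero values from smaller or dim endosomes cannot establish independence.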